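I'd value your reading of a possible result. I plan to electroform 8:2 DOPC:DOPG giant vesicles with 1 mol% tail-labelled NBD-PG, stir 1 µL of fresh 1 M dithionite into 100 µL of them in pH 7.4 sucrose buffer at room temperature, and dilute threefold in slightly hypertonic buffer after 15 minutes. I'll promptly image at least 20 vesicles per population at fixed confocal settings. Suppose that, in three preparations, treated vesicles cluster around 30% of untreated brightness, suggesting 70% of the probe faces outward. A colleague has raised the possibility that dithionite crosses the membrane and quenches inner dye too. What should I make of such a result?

Your images report how much NBD remains unreduced, so inner dye reached by dithionite would look just like outer dye. With no asymmetry, sealed vesicles would retain about 50% of their brightness. Reaching 30% would require losing 40% of the inner dye as well, corresponding to a half-life of roughly 20 minutes.

That would be substantial leakage for these membranes. Dithionite is charged, DOPG repels it, and DOPC:DOPG at room temperature is far from the phase transition where bilayers become especially leaky. A giant vesicle also has roughly a hundred times less surface per volume than an ordinary liposome, so permeating reagent accumulates slowly. Slow entry might cost a few percentage points, but twenty is unlikely. Pores or ruptures would admit reagent unevenly, producing nearly dark vesicles alongside others at 50%, rather than the same cluster at 30% in three preparations. Threefold dilution leaves about 3 mM dithionite at most, so it does not stop the reaction, but prompt imaging keeps the extra exposure short.

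Inner probe could also flip outward and be quenched. However, a charged phospholipid ordinarily takes hours or longer to cross at this pH, too slow to supply that much dye in 15 minutes. Incomplete quenching would act in the opposite direction, hiding some outward enrichment.

I would read the result as real asymmetry, with roughly 70% of the labelled PG facing outward, assuming your untreated vesicles are diluted and imaged alike. Unlabelled DOPG plausibly shares that bias, although its exact proportion is not measured. To answer your colleague directly, image an aliquot after 30 minutes of treatment too. Continuing leakage sufficient to explain your result would take it to about 18%, whereas I expect it to remain near 30%.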